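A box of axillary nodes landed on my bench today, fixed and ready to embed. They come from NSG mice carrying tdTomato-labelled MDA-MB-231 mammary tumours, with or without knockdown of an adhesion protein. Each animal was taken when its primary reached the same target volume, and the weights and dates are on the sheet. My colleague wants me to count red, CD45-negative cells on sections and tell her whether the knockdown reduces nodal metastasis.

Can I trust a red, CD45-negative cell here? In an immunocompetent host I would hesitate, because follicular dendritic cells retain tumour-derived tdTomato, apparently in immune complexes, and pass that rule. There I would need CD21/35 and IgD to find and exclude their networks.

But these are NSG mice. They have no mature B cells, make no antibodies and do not develop normal follicles with mature follicular dendritic networks. That source of false signal is absent, and the extra stains would have nothing to outline. Her rule is appropriate, and I'll use it.

1. I'll confirm from the sheet that tumour weights are comparable and carry the days since implantation into the report. Collection was already matched by size.
2. I'll have someone code the samples, then embed them carefully, since uninvolved NSG nodes are tiny.
3. I'll cut at least three separated levels per node. If she cares about very small deposits, I'll section right through.
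4. I'll stain with DAPI and anti-mouse CD45 and image native tdTomato at constant settings, using a piece of primary tumour as my positive control.
5. I'll count intact, nucleated, CD45-negative cells whose cytoplasm is filled with red. These mice still have macrophages that eat tumour debris, so red granules in CD45-positive cells won't count. A z-stack should settle any overlapping cells.
6. I'll agree the cutoff with her before looking, then mark each mouse positive or negative. Percentage burden will be 100 times the summed tumour area divided by the summed node area.

Once the scores are final, I'll break the code and compare the proportion of positive mice and their burdens, treating each animal as one observation. I can start embedding this afternoon, and the CD45 antibody we already have is all I need.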